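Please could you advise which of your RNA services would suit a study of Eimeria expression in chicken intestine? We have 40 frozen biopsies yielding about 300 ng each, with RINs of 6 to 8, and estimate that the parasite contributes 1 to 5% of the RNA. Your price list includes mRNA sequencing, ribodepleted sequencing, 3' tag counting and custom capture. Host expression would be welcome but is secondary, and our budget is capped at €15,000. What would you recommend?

I would recommend stranded mRNA sequencing. Eimeria and chicken transcripts are both polyadenylated, 300 ng is sufficient for most kits, and you would get host expression as well.

At 50 million read pairs per sample, a 1 to 5% parasite share gives roughly 0.5 to 2.5 million parasite pairs before filtering, enough to compare moderately and highly expressed genes. Forty samples at that depth may well fit €15,000, subject to a formal quote.

The alternatives rank as follows:

1. Custom capture is best if the parasite share falls below about 1% or you need rare transcripts. Bait design adds cost and time, and host expression requires sequencing uncaptured library too. Capture from poly(A)-selected libraries, as baits alone can leave considerable rRNA. This varies between labs, so check the rRNA share in a trial capture.
2. 3' tag counting is the fallback if the quote exceeds your cap. It tolerates partial degradation, but incomplete Eimeria 3' UTR annotation can leave reads uncounted.
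3. Ribodepleted sequencing suits more degraded RNA or noncoding transcripts, but standard probes may leave considerable parasite rRNA.

Start with six biopsies spanning your RINs and expected parasite loads, using 100 to 150 ng each so that a repeat is possible. Use the measured parasite fraction to set the final depth, and keep the libraries, as weak samples can be captured later. Balance groups and RINs across preparation batches, since samples near RIN 6 will show more 3' bias.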